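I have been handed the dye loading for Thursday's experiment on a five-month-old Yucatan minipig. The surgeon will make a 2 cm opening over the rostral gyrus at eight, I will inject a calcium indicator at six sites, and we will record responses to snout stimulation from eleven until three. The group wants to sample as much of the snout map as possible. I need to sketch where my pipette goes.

Do I need to crowd the sites toward the midline? I would if this pig were coming back in a month or three, because a young skull remodels and buries the cortex on the lateral side of the hole. But we finish recording seven hours after drilling, and bone cannot grow over anything in that time. An offset would only cost me part of the map. I will spread all six sites across the opening as usual, avoid the large vessels and leave room at the edge for the objective.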